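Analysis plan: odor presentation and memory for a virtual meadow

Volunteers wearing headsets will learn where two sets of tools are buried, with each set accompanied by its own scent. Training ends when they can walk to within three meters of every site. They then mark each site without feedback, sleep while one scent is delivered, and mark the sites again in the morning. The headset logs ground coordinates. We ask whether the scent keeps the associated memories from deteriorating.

The primary outcome will be drift, the straight-line distance between each tool's evening and morning marks. A three-meter tolerance leaves people remembering their own displaced sites, which the scent presumably reactivates. Distance from the burial site discards direction and can conceal their preservation, even after baseline adjustment, so it will be reported secondarily as accuracy.

After excluding evening guesses, we will confirm, with sets pooled, that drift averages less than morning error for most volunteers. Otherwise, accuracy becomes primary. We will then test participants' uncued-minus-cued differences against zero. Improved sensitivity remains unproven.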